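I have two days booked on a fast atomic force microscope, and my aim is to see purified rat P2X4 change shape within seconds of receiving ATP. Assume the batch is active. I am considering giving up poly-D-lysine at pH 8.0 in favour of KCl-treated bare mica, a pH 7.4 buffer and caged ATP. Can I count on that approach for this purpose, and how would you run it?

Yes. For active rat P2X4, that combination shows the response within seconds, at the price of many particles moving. With your old setup and ordinary ATP addition, the channel can need minutes and high doses, so it could pass for slow or inactive. The size of that penalty is only roughly known.

The most important thing is to make all three changes together. The coating may limit subunit motion or attract ATP, but pH and delivery may explain much of the difference, so you cannot count on removing the coating alone.

Begin by covering uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, and leave it for 30 minutes at room temperature. That pH is for the pretreatment only.

Next, adsorb the channel in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, and stay in that buffer for imaging. Keep calcium out if you want to see the lobes move far apart.

Add caged ATP to 200 µM and collect baseline frames. Then apply UV while the scan continues. Make a separate recording with UV but no caged ATP, so that you can recognize anything the light does by itself.

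If the images are blurry, one workable approach is to collect two frames per second and average ten particles of similar orientation at each time point. Look at the individual particles and the unsymmetrized averages as well. Imposing symmetry, or choosing only particles with clear lobes, can make the change look larger than it is.

The movement may tempt you back to polylysine. It remains useful for counting particles or tagged subunits, and for samples activated and fixed beforehand. Your question is about dynamics, so give both days to the complete uncoated procedure.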